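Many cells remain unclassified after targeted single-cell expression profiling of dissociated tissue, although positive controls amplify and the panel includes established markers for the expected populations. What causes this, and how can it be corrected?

The likeliest cause is marker dropout from cells with little or degraded RNA. Positive controls show that the assays work on abundant template, but not that they detect the few copies in one cell. First compare housekeeping Cts and the number of genes detected in classified and unclassified cells, then match the pattern below.

1. Late housekeeping Cts and few detected genes suggest damaged cells, debris or poor capture. Shorten digestion, keep cells cold afterwards, gate on viable singlets and check sorter alignment. Spin and freeze plates immediately. An RNA spike-in in the lysis buffer distinguishes poor input, where it amplifies normally, from failed chemistry.

2. Good housekeeping signals with patchy markers suggest that the rules are too strict. Transcription occurs in bursts, and good protein markers can have scarce mRNA. Accept, for example, two of four markers per type, or cluster on all genes and label the clusters.

3. A marker missing from nearly every cell suggests an insensitive assay or the wrong isoform. Test it on about 10 pg of reference RNA and on sorted pools of ten known positive cells. Redesign it if it fails, or increase preamplification from 18 to 20 or 22 cycles if all signals are late. Extra cycles cannot recover transcripts missed during reverse transcription.

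4. Markers from incompatible lineages suggest doublets if both are strong, or possibly ambient RNA if one is weak. Tighten singlet gates, add a wash and run supernatant controls to measure the background. If a weak foreign marker runs through a whole population, requiring its absence leaves them all unclassified. Mouse aortic endothelial cells, for example, can carry low Myh11, whether transcribed or carried over. In that situation, set a cutoff clearly below the level in real smooth muscle cells, and confirm identity with independent genes from both lineages.

5. Healthy cells that cluster together without the expected markers may be a population the panel omits, or cells altered by dissociation. Add broad immune, epithelial, endothelial and stromal markers, plus FOS and JUN. If stress dominates, try a cold-active protease.

On the next run, use index sorting so that each well has size, viability and surface marker data. If a substantial healthy group remains unexplained, a small single-cell RNA-seq run can identify it. Report the remainder as unassigned, because forcing or dropping them biases population estimates.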